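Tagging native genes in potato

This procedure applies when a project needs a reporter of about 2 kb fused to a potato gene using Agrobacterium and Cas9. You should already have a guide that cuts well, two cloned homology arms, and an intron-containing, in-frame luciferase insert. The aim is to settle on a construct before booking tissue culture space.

1. Build three donors with flanking guide sites: promoterless, forward U6 outside the left arm, and reverse U6 outside the right. One placement can fail while the other helps severalfold.
2. Keep U6 despite the long insert, since opening the duplex may not need complete transcripts.
3. Infiltrate with identical nuclease and guides in three independent experiments, dividing day-two luminescence by the promoterless value. Evidence favoring the right end is limited, so measure it.
4. Advance the strongest donor, because defaulting to the promoterless one may yield no lines.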